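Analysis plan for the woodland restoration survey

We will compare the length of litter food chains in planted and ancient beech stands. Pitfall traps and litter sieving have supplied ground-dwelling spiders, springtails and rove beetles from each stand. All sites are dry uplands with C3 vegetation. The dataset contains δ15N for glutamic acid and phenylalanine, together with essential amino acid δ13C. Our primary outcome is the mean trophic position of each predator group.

Spiders will receive a separate enrichment term. They appear to add about 1.9‰ to the Glx−Phe difference (D), rather than 7.6‰, so a shared equation would put them about 0.75 levels below beetles eating identical food.

We will calculate spider position as 2 + (D − β − 1.89)/7.64 and all other positions as 1 + (D − β)/7.64. The baseline will be β = 3.4f − 8.4(1 − f), with the algal protein fraction f estimated from carbon isotopes and expected to be near zero. Springtails will not be fixed at level 2, because microbial steps can lift them toward 3.

Simulated intervals will incorporate error in f and D, plus standard deviations of 1.39‰ (spider step), 0.6‰ (other steps), 0.9‰ (algae) and 1.6‰ (plants).

Because the spider term is provisional, we will use spider D minus basal prey D as an approximate upper bound on it. We will also check for a gap of about one level between spiders and their diet-weighted prey. Predation among spiders will remain undercounted.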